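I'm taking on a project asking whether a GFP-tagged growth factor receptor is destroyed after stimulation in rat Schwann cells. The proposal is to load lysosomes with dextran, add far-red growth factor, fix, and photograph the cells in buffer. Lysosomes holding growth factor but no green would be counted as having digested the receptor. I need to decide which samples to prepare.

I can't equate darkness with digestion, or with recycling. Antibody-treated HMEC-1 cells can show no FcRn-EGFP in fixed, ligand-loaded dextran compartments in neutral buffer, yet display it in LAMP-1 compartments when permeabilized. That hasn't been established for my receptor, but I shouldn't presume Schwann cells escape it.

After fixing, I'll apply saponin (0.25 mg/mL, neutral PBS, 20 minutes), immunostain LAMP-1 and image at neutral pH beside unstimulated and untransfected cells. Green there means arrival in late endosomes/lysosomes. If none appears, I'll repeat that preparation with lysosomal protease inhibitors present during stimulation.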